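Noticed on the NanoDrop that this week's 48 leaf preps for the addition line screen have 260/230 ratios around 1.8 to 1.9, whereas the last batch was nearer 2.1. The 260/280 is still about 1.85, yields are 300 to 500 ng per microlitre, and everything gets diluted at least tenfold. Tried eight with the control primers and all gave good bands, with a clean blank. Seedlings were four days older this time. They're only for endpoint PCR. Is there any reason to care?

No, those preps are fine for endpoint PCR, so go ahead with the screen. A 260/230 of 1.8 to 1.9 is good for leaf DNA, your 260/280 is where it should be, and eight good amplifications with a clean blank tell you more than either ratio.

The small drop probably reflects a little more polysaccharide from the older leaves, or slightly more salt or extraction buffer carried through the wash. At a tenfold dilution or more, neither is likely to matter, and a cleanup would only cost you time and DNA.

A few ordinary habits will cover you for the screen:

- Aim for about 50 to 100 ng of template in a 20 to 25 microlitre reaction. A tenfold dilution puts you at 30 to 50 ng per microlitre, so 2 microlitres will suit all 48 without adjusting them individually.

- Include the donor, the recipient parent and a water blank in each run, plus a known addition line if you have one.

- Score a plant as lacking the added chromosome only if its DNA amplifies with the control primers. That applies to any presence or absence screen, because a failed reaction looks just like a true negative.

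If an occasional sample fails the control, try it at 1 in 50 before anything else, since further dilution usually deals with inhibitors. If it still fails, re-extract that one plant, which is a good reason to keep the seedlings until scoring is finished. There's no need to change the protocol for the next batch.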